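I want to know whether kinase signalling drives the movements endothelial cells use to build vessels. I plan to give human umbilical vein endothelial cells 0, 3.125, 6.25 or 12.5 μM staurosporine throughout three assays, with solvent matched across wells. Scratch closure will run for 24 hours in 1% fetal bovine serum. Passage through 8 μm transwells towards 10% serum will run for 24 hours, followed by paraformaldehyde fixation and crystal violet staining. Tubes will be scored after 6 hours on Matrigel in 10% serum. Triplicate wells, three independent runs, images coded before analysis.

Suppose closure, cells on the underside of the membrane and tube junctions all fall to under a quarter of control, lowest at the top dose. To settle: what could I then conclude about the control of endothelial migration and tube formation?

If this experiment gave a wrong answer despite matched solvent and coded images, the likeliest reason would be that none of its readouts distinguishes a stationary cell from a dying one. Dead cells leave a scratch open, fail to reach the underside of a membrane and form no junctions.

To explain the result, toxicity would have to disable most cells within the assay period, and that is expected here. Staurosporine inhibits many kinases at nanomolar concentrations and is routinely used at roughly 0.1 to 1 μM to induce apoptosis within hours. The lowest planned dose is about three times the top of that range. Few healthy endothelial cells are likely to remain after 24 hours, especially in 1% serum. Even six hours in 10% serum allows retraction and caspase activation, so the tube assay offers no escape. Agreement among the assays and a dose trend would both follow from cell death.

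Poor selectivity is a further limit. Even at a tolerated dose, staurosporine could not identify which kinase mattered.

The result would therefore most likely reflect apoptosis and would support no conclusion about kinase control of migration or tube formation. A useful version would titrate from roughly 0.1 to 100 nM, measuring attached cell number, caspase activation and membrane integrity at each assay's serum level and duration. Reduced movement at doses that spare survival, ideally reversible on washout and reproduced with selective inhibitors, would support the proposed role.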